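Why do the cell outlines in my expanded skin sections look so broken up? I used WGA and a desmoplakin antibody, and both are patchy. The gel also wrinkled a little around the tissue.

My best bet is that the skin wasn't fully softened before expansion. Keratin and dermal collagen resist swelling, which would explain both torn outlines and a wrinkled gel. Desmoplakin is normally dotted, though, because expansion resolves individual desmosomes, so judge continuity by WGA where it is bright.

These are the causes I'd consider, in order:

1. Incomplete softening leaves cracks through both channels and tissue that expands less than the surrounding gel. If you stain before gelation, try proteinase K at 8 U/mL with 25 mM EDTA for 3 hours at 60 °C. If you stain afterward, extend the SDS denaturation instead. For stubborn dermis, add collagenase first, overnight at 37 °C in a buffer containing calcium.

2. Poor anchoring or label loss leaves dim, patchy borders in intact tissue. Use fresh AcX at 0.1 mg/mL overnight, after staining if you label before gelation. Avoid Cy5 and Alexa Fluor 647 at that stage, since polymerization largely destroys them. WGA applied before gelation can still wash out, as it has few lysines for AcX to anchor. This may not hold in every protocol, so compare total signal from the same tissue volume before and after expansion.

3. Uneven gel infiltration causes local distortion, often deeper in the section. Soak in gelling solution containing 4-HT for 30 to 60 minutes at 4 °C, and keep the section flat and free of bubbles.

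The quickest check is to add DAPI and take a z-stack through a bad patch. Torn or stretched nuclei point to softening or infiltration, while intact nuclei with faint borders point to labeling. If the outlines join up across planes, the wrinkle is just carrying them out of focus. Look at an unexpanded section too, since patchiness there means the staining needs work first.

Next time, run adjacent 10 µm sections at your current softening time and at double that, trimming away spare dermis and blank gel. If WGA stays patchy in a flat gel, try a fluorescent NHS ester after softening, which often shows cell boundaries well enough to trace. If WGA is washing out, you can also try biotinylated WGA followed by acrylamide-modified streptavidin, which anchors itself during gelation, then a biotin-coupled dye after digestion.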